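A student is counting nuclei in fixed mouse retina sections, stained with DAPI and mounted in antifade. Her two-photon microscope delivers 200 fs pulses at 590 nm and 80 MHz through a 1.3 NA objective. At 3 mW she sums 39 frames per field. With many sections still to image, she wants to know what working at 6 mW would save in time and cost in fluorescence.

**1. Will doubling the power make the nuclei fade eight times faster?**

Probably not. That prediction assumes cubic bleaching, but exponents do not transfer reliably between dyes. For mounted DAPI under these conditions, the bleaching exponent b appears to be above 1 and no higher than 2. Fading per frame rises by 2^b, or about two to four times.

**2. What happens when she collects the same number of photons?**

The signal exponent s is about 1.7 before saturation, so each frame is about 3.2 times brighter and roughly 12 frames suffice. The bleaching dose changes by 2^(b−s), or about 0.6–1.2 times. She should plan on 1.2, a small price for finishing in a third of the scanning time.

**3. How should she confirm this?**

These estimates rest on limited evidence. On fresh fields at 3, 4.5 and 6 mW, she should measure signal per frame, S, and initial fractional fading per frame, k, correcting for laser drift. Their log–log slopes against power give s and b. She should then choose the fastest setting with acceptable k/S and inspect finished images at matched counts.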